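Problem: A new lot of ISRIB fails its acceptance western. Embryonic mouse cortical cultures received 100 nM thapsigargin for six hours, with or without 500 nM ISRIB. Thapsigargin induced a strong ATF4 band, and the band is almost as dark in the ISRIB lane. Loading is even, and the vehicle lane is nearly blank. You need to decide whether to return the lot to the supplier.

Test the lot in HEK293 cells and measure neuronal protein synthesis before rejecting it. In rat cortical neurons at these doses, ISRIB can partly restore translation while leaving ATF4 nearly intact, although it suppresses ATF4 in HEK293 cells and neighboring non-neuronal cells. A good lot could therefore give your blot. The cause is unknown, the evidence is thin, and results differ between labs, so check your mouse cultures as follows.

1. Set up vehicle, thapsigargin, thapsigargin plus 500 nM ISRIB, and thapsigargin plus 2 µM GSK2606414. This PERK inhibitor shows whether ATF4 can be suppressed in your culture.
2. Treat HEK293 cells in parallel from the same stock. Active ISRIB should block their ATF4 induction.
3. After five hours of treatment, label neurons for 30 minutes with 50 µM homopropargylglycine in methionine-free medium. Detect the label by click chemistry and quantify it in individual neurons. Include a cycloheximide control to establish background.
4. Co-stain ATF4 and MAP2 at about 6 and 24 hours. Measure background-subtracted nuclear ATF4 separately in MAP2-positive and MAP2-negative cells, since glia can add an ISRIB-sensitive signal to lysates.
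5. For each readout, calculate the fraction reversed as (stressor − stressor with drug)/(stressor − vehicle). Zero means no reversal, and one means a return to baseline.
6. Blot for CHOP and heme oxygenase 1 to see whether downstream responses also persist.

Keep the lot if it suppresses ATF4 in HEK293 cells. If neuronal translation also partly recovers while neuronal ATF4 barely moves, the drug is active but selective in your neurons. Suspect the stock if it fails in HEK293 cells too. If it works there but changes neither neuronal output, titrate thapsigargin and measure both again. Do not simply substitute the PERK inhibitor in later experiments, because it removes an ATF4 response that ISRIB may preserve.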